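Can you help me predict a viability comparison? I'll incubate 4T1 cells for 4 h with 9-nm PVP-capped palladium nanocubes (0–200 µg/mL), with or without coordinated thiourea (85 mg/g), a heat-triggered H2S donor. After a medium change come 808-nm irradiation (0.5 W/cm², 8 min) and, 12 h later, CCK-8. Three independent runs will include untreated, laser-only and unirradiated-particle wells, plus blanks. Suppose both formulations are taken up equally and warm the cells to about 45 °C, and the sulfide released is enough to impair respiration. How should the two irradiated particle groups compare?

With uptake and heating matched, I'm looking for what else differs. Palladium might generate singlet oxygen, and I can't assume that cancels, because thiourea occupies surface sites. But sulfur coverage should suppress that chemistry, narrowing the gap, and these particles should turn modest continuous 808-nm illumination overwhelmingly into heat. I doubt it could outweigh respiratory poisoning.

I also wonder about CCK-8, since sulfide can reduce the dye and only one group releases it. After the medium change, though, only cell-associated donor remains, and twelve hours allows free sulfide to oxidise or escape. Direct interference should be small, and purely reversible respiratory inhibition should have largely faded.

That leaves the biology. Up to eight minutes near 45 °C is a stress that many cells survive through ATP-dependent chaperones and repair. Sulfide inhibits cytochrome c oxidase just when that energy is needed, and glycolysis is unlikely to compensate fully.

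I therefore expect lower viability with irradiated thiourea-loaded cubes than with irradiated plain cubes, which should cause only partial loss. The gap should grow with dose, while laser-only and unirradiated wells should stay comparatively close to untreated. I'd report this as reduced metabolic viability, adding live/dead staining if you want to quantify death.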